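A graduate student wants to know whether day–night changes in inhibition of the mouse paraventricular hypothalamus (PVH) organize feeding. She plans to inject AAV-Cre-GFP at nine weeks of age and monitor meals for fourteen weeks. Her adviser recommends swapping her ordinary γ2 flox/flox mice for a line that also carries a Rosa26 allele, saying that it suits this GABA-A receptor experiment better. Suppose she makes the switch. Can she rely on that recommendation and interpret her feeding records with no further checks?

**1. Is the recommendation sound?**

Yes, provided the allele is a Cre-activated, constitutive copy of γ2. Deleting γ2 alone in the adult PVH initially reduces inhibition, but neurons are undergoing apoptosis by eight weeks, and tissue is visibly missing by twelve. Adult replacement flattens day–night differences in inhibitory currents and feeding, with no cleaved caspase-3 at 14–15 weeks after injection.

**2. Can she therefore skip the histology?**

No. A single late stain can miss cells that died earlier, and recordings reveal only those that remain. She needs cleaved caspase-3 staining and NeuN or Nissl counts against injected controls, both when she measures physiology and at the endpoint.

**3. If the neurons survive, does flat feeding implicate the lost rhythm?**

Not yet, because too much or too little γ2 could also explain it. She should use the recommended line and measure γ2 protein at zeitgeber times 0, 6, 12 and 18. She should credit the rhythm once protein is steady and near native levels, counts are normal, and caspase-3 is not elevated.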